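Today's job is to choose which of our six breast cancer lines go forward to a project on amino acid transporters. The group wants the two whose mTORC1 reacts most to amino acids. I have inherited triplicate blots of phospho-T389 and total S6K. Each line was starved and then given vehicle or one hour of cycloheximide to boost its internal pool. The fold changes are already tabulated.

The hour without protein synthesis is what stands out. That is about four half-lives for tagged, overexpressed NPRL2, enough to remove over nine tenths of it. Since GATOR1 needs NPRL2 to restrain mTORC1, a line could top this table simply by losing its inhibitor fastest. Endogenous turnover is uncertain, as is its contribution to the signal, and I can't assume any bias is equal across six lines.

I'll base the selection on refeeding. Every line gets 50 minutes without amino acids, followed by 10 minutes with either a mock addition or the full mixture, glutamine included, at standard medium concentrations. The mixture must be warm and neutral, with glucose and dialyzed serum identical throughout. Then I'll rank the increases in phospho-T389 over total S6K.

Defending the drug approach would take treated and vehicle samples from each line at 0, 5, 10, 15 and 30 minutes, showing amino acids and signaling rising ahead of any NPRL2 decline. Probing its stable partner NPRL3 wouldn't do. Refeeding is less work and measures the trait we're choosing for.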